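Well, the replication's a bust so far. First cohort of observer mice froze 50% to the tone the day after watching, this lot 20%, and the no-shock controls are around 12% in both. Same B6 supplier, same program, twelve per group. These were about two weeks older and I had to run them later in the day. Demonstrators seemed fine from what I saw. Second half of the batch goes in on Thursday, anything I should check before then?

Time of day is my first suspect among the things that changed, so run Thursday's mice at the original hour, for both observation and recall. Two weeks of age is unlikely to matter much in adults, though it could if the first cohort was adolescent. Before then, I'd check these in order.

1. Score the demonstrators from both cohorts on video, looking at shock reactions and tone freezing. They can seem fine while getting a weaker shock, and unchanged no-shock controls wouldn't reveal that. Clean and dry the grid, measure the current, and check tone level and timing.

2. Score the observers during the demonstration. If they reacted less despite equally frightened demonstrators, look at arousal, the divider and pair familiarity. If they reacted normally, look at the recall session, particularly its timing, context and pre-tone freezing.

3. Hand-score a few recall videos from each cohort blind. Similar controls make a scoring fault less likely, but a changed camera or threshold can miss real freezing. Plot individual mice by cage too, in case one or two cages drive either mean.

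4. Compare handling and housing, including the experimenter, time since delivery, time housed with the demonstrator and any fighting. Match the first cohort where you can, avoid cage changes in the two days beforehand, and keep waiting mice out of earshot and smell of the shocks. If only this lot were housed singly, keep Thursday's observers with familiar cagemates before and between sessions. In B6 mice, isolation from even a day before watching may weaken later fear conditioning, though its effect on tone recall alone is less clear.

On Thursday, allow 30 to 60 minutes to settle, balance observers and controls across the session, and otherwise keep the protocol fixed. If the shock is off and you can't fix it in time, postpone.

A return toward 50% would implicate timing or whatever you repaired. If you get 20% again with good demonstrators, run a fresh cohort at the original age and hour, sized for a smaller effect, since the first result may have been on the lucky side. Keep all the runs in the analysis, with run as a factor.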